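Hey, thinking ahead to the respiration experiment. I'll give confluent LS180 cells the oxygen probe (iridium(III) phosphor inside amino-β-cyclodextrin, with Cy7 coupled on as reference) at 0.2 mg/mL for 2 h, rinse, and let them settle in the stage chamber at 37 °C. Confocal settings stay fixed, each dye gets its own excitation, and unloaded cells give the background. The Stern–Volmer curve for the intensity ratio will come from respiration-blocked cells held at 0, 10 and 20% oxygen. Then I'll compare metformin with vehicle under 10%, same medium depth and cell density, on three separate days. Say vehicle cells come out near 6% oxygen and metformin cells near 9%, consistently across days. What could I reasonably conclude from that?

What does this ratio respond to? Oxygen quenches the long-lived iridium triplet, so I'm reading oxygen around the probe, set by supply through the medium and consumption by the cells. If metformin did nothing to consumption, both groups should sit near 6% at matched depth and density.

I wonder whether oxygen also quenches Cy7. Its excited state lasts about a nanosecond, and with roughly 100 µM dissolved oxygen, even diffusion-limited quenching would remove only about 0.1% of its signal. That is far too small to matter, and the calibration includes it anyway.

Could metformin change the probe's behaviour instead? Differences in uptake largely cancel in the ratio, and calibrating inside cells accounts for ordinary binding and partitioning of the phosphor. Metformin would have to selectively dim or expel the iridium, or brighten Cy7, enough to imitate three percentage points of oxygen. I see no particular reason to expect that, whereas inhibiting respiration is an established action of the drug.

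Then I ask whether a monolayer can really pull 10% down to 6%, or whether the chamber would erase the gradient. Taking rough values of 7 picomoles per second per square centimetre for consumption, 2 mm of medium and a diffusion coefficient of 0.00003 square centimetres per second, I get a drop of about 45 µM, or four to five percentage points. That fits well. The blocked calibration cells have essentially no such gradient, so once equilibrated they are valid standards.

I'd conclude that metformin raises intracellular oxygen from about 6% to 9% under these conditions, most likely by reducing oxygen consumption. The deficit below the chamber shrinks from four points to one, suggesting roughly 75% less consumption at steady state, though a three-point calibration makes that figure approximate. This fits complex I inhibition without itself identifying the target.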